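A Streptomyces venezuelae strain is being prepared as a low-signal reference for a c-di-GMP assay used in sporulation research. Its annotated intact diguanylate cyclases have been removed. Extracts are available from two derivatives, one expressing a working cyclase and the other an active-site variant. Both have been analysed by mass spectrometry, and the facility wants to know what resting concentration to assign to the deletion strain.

Let B be the resting pool from surviving sources, which may include pseudogenes retaining catalytic domains beyond premature stops. Expressing dead protein changes it by D, so the variant reads I = B + D. Because D can erase even a near-wild-type pool, I cannot determine B. The working enzyme merely adds another unknown.

Therefore, measure B directly in the deletion strain carrying empty vector, matching inducer, antibiotics and growth phase. Report nondetects as upper bounds. Evidence for suppression is narrow and mixed, so calculate I − B to check your strain.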